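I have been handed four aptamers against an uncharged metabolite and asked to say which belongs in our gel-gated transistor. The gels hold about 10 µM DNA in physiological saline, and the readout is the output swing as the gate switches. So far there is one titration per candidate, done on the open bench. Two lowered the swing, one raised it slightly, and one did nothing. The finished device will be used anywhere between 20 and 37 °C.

I am tempted to drop the flat one, but this device reports refolding. If that aptamer already sits in its binding shape at bench temperature, it could bind silently and respond well when warmer. The others could fade or change sign. Nor should a tiny Donnan estimate put me off, since neutral ligands can evidently act through the DNA layer's capacitance.

What I need most is polarity at each temperature. I will hold three gels per candidate, plus nonspecific DNA gels, at 18, 21, 25, 30, 35 and 37 °C. Each temperature gets its own settled blank, followed by rising doses with 15-minute incubations. I will subtract the blank swing, keep the sign, and fit clear responses to R = Rmax·c/(KD + c), using free concentration c.

Around any null I will add temperatures and run calorimetry to see whether binding survives. The refolding explanation rests on little evidence, so I will check that non-faradaic impedance reverses when the signal does. I want a strong, single-signed response throughout our range. Failing that, we need a thermostat.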